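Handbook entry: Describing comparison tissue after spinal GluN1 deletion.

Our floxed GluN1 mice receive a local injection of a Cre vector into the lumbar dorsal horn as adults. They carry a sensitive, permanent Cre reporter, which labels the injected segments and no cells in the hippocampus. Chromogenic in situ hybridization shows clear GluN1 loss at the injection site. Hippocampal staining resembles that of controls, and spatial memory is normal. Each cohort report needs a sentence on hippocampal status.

A hasty warning about hidden hippocampal deletion would misdescribe these mice. Near-normal staining and behavior can conceal receptor loss in roughly half the neurons where Cre has been active. Here, delivery was spinal and the hippocampal reporter is blank, so the usual reading holds.

1. File the reporter images, because they document the absence of past Cre activity.
2. Compare sections developed alongside controls, because color depends on development time.
3. Write, "Hippocampal GluN1 expression appeared normal." Recordings are unnecessary because nothing suggests recombination there.
4. List spatial memory separately, because it measures task performance.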